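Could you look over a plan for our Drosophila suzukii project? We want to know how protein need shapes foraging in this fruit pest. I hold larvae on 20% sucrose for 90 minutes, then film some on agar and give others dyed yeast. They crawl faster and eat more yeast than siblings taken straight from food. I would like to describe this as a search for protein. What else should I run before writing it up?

First find out whether plain water removes the extra speed. Your solution is 200 g/L divided by 342 g/mol, or 0.58 M, enough to draw water out of larvae. In D. melanogaster, this treatment roughly doubles drinking, and water alone restores normal crawling. Your animals could be eating yeast because they lack protein and hurrying because they are thirsty. Whether D. suzukii responds this way needs checking.

1. After the sucrose, move half the larvae to water for 15 minutes and leave half where they are. Film both alongside fed siblings. Keep all rinses short and identical, since soaking could erase the effect.
2. Measure dyed water intake in separate fed and sucrose-treated batches.
3. Test yeast intake after 90 minutes on complete food containing 20% sucrose. Normal intake there ties the appetite to missing protein.

If water brings speed back to the fed level, attribute the change to water balance, because you have supplied no protein. Any remaining gap may be nutritional. Until then, report the yeast appetite separately and leave the cause of the speed open.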